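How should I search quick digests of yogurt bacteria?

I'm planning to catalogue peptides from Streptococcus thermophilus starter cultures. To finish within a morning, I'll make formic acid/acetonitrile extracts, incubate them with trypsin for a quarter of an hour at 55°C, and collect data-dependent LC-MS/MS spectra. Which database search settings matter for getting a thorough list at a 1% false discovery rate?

Look first at the missed-cleavage limit, and start it at five. In Gram-negative extracts digested hot and fast, that typically doubles or triples peptide identifications over a limit of two. Your organism is Gram-positive, so the benefit needs checking.

A tidy result at two settles nothing, because sequences with more uncut sites were never candidates. Instead, submit the same run at every limit from two through five, changing nothing else and filtering each to 1%. If the list grows substantially, take the higher setting. If it stays level or shrinks, use two.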